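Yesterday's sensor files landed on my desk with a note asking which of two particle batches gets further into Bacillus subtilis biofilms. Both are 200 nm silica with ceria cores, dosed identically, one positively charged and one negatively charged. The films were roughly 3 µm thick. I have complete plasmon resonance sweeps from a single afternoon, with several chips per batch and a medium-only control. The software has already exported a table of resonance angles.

That table won't be enough. A loosening film can drag the angle down for eight hours or so under either batch, masking any arrivals. Nor can I trust a weak waveguide feature to stay visible. Particles near the gold should make the dip shallower, so I'll extract minimum reflectivity R from the raw sweeps and plot R(t) − R(injection), less the control's change. A stronger, earlier rise that persists beyond chip-to-chip variation marks my likelier penetrator. I'll book confocal imaging as well, since film restructuring alone could increase R.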